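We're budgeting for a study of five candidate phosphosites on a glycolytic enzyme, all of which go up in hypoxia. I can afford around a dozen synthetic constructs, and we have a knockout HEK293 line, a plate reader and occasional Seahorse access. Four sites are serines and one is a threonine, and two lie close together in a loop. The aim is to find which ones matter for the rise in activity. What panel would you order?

I'd order ten constructs now and hold two in reserve, all with the same small tag and a moderate promoter.

1. Wild type is your reference, and your empty vector defines background.

2. Five single alanine mutants test whether each site is needed.

3. Four glutamine mutants cover the serines, since alanine can itself inactivate an enzyme and make a site look essential. Glutamine stays polar and sometimes preserves activity, but you have to test both.

Measure normoxic activity first, at matched expression and with vector background subtracted, and choose the substitution closest to wild type at each site. If none preserves activity, those mutants can't isolate the role of phosphorylation.

Build the reserve from the chosen residues. A double mutant of the loop pair catches redundancy, and a five-site mutant tests whether the sites explain the rise at all.

In hypoxia, test wild type and the five-site mutant first. If both respond equally, look for another mechanism. Otherwise, use in-house mutagenesis for a catalytically dead control and phosphomimetics of the hits (aspartate for serine, glutamate for threonine), or to restore individual sites in the five-site mutant if no single change matters. Mimetics often fail, so a negative result says little.

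Express near endogenous levels, ideally in stable pools, and compare normoxia with 1% oxygen at your established time point in at least three independent experiments. Lyse quickly with phosphatase inhibitors, measure initial rates at substrate concentrations near Km and at saturation, and normalize to enzyme protein. Report absolute activities as well as fold changes, since a damaged enzyme can look unresponsive.

Save the Seahorse for the best two or three mutants, remembering that cells reoxygenate in a standard run.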